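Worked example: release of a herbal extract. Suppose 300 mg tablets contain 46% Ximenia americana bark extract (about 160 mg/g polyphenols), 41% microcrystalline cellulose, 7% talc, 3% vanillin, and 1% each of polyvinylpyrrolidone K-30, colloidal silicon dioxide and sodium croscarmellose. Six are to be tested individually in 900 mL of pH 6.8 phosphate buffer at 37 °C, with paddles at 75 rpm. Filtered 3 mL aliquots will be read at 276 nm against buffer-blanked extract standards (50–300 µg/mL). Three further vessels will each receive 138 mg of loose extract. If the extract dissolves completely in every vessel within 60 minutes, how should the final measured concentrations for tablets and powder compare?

Absorbance at 276 nm adds up contributions from every dissolved compound, and extract-only standards assign them all to extract. Cellulose, talc, silica and croscarmellose are largely filtered out, and the small amount of povidone barely absorbs. Vanillin, however, is a soluble aromatic aldehyde with a strong band near 280 nm.

Each vessel contains 138 mg of extract, or 153 µg/mL, including about 25 µg/mL of polyphenols. Each tablet also supplies 9 mg of vanillin, giving 10 µg/mL, or 66 µM. With a rough molar absorptivity of 9,000 per molar per centimetre, vanillin adds about 0.6 absorbance units in a 1 cm cell. The polyphenols would give roughly 0.3–1.1, depending on their composition, so the two contributions are comparable.

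The powder should therefore read about 153 µg/mL, while the tablets will read substantially higher, roughly 1.5–3 times as much, despite identical true extract concentrations. The buffer blank cannot remove this excess. To measure release, separate vanillin by HPLC, or correct the final reading using an extract-free placebo tablet.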